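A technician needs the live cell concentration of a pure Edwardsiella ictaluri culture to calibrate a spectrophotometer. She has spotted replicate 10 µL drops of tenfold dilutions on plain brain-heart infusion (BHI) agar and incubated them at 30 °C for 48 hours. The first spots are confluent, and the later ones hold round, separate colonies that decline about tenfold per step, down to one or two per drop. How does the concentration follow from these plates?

Each separate colony marks one cell, or one clump, that was able to grow where it landed. The calculation follows from that fact.

1. Let the culture contain C viable units per millilitre. After dilution by a factor D, it contains C/D.
2. A drop of V millilitres then delivers an average of CV/D units to the agar.
3. If a fraction f of them form colonies, the expected count is N = fCV/D.
4. Provided that f does not depend on crowding, raising D tenfold lowers N tenfold. This condition needs a look with E. ictaluri, which on plain BHI can form patches that disappear abruptly at the next dilution. The likely, though untested, reason is that crowded cells clear peroxide that lone cells cannot. When that happens, bovine liver catalase at 100 U/mL in the agar restores isolated colonies.
5. These plates show separate colonies falling in proportion to dilution, all the way to one or two per drop. Cells are evidently growing without help from neighbours. The technician can use the plates she has, with no supplement.
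6. Colony-forming units are by definition those that grow, so the reported quantity is fC. Rearranging gives CFU/mL = ND/V.
7. She chooses a dilution with roughly 3 to 30 colonies per drop, confirms that the counts have stopped rising, and averages all its replicate drops to obtain N. The last dilution is a poor choice because chance dominates such small numbers.
8. Her drops have V = 0.01 mL, so CFU/mL = 100 × N × D. For a millionfold dilution, for example, she would multiply the mean count by 10⁸.

She pairs that value with the optical density measured when the sample was taken, and repeats the procedure with independent cultures across the range she wants to calibrate.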